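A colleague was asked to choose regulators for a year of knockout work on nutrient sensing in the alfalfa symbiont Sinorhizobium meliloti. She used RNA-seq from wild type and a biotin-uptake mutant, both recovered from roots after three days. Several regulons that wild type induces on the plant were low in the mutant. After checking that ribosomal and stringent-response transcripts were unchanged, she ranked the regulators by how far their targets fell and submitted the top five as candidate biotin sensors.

The shortlist should wait for a test of general responsiveness. If the mutant is quiescent on roots, this ranking merely picks out what wild type induces most strongly. Her transcript check cannot exclude that, because relative RNA levels do not measure ongoing synthesis.

She should give both strains a fluorescent reporter with an unrelated inducer, validate it in culture, and induce it on roots soon after colonization and on day three. Each time needs vehicle controls to set the threshold, an independent label to count all cells, and viable counts. She can then compare positive cells divided by total cells with time-matched wild type in each biological replicate.

If viable mutants respond early but fail on day three, the ranking gives no grounds for calling these regulators biotin sensors. If they keep responding, the candidates merit investigation, along with differences in local environment. If wild type fails, the assay needs fixing. Rescue with biotin would not settle the matter, since it could simply revive the cells. The evidence for this problem comes from one species in macrophages, so on roots it remains a possibility to check.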